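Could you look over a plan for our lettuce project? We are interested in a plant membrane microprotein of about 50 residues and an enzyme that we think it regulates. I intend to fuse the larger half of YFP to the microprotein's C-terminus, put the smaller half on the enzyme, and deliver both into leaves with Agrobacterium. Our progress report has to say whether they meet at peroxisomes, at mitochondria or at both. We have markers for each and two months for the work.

Build the reciprocal pair, with cYFP on the microprotein and nYFP on the enzyme, and image it in the same sessions as your planned pair. One pairing can fluoresce well while leaving an entire organelle dark. In Nicotiana benthamiana, the complex of the tiny viral protein P3a with P17 labels plastids and mitochondria when P3a ends in cYFP, but only plastids when it ends in nYFP. Your microprotein may be similarly sensitive, and the comparison is inexpensive.

Next, move each fragment to the microprotein's N-terminus, which gives four combinations in all. Swapping halves does not test the choice of end, and that choice is enough to shift P3a homodimers between mitochondria and the endoplasmic reticulum. Express the microprotein alone too, with a complete fluorescent protein on one end and then on the other.

Use your two markers and negative interaction controls throughout. As a starting point to adapt for lettuce, mix equal amounts of the strains to a combined OD600 of 0.3 or less and view live leaves on day three. Try several densities of the complete fusions, since a heavy dose can produce aggregates and the lightest might conceal a true site. A brief series for the split constructs is also worthwhile.

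Score cells whether or not the signal matches a marker, and tabulate each combination separately. Consider mutagenesis only if they disagree. You could then alter a candidate targeting region while tagging the far end.

If mitochondria appear in just one combination, you can safely write, "Mitochondrial signal depended on the tag configuration, and we regard this location as provisional." It would go too far to write, "The native complex is mitochondrial," or to declare it absent on the strength of another combination. Order the additional constructs now, and put all four combinations in the report.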